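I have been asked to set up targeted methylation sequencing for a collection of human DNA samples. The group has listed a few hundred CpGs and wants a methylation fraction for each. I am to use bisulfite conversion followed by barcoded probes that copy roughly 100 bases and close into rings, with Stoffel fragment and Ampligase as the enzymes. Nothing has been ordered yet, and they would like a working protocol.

My most important step is to bring the fill down to 5–50 nM dNTPs and give it 16 hours near 50 °C. My instinct from Km is that this would starve the polymerase. But good rings compete with empty and chimeric ones, and adding nucleotide can leave me with fewer inserts. The mechanism is unsettled.

Could the nucleotides run out? Multiplying genome copies by targets by gap length gives about 2.5 fmol for 100 ng and 500 targets. Even at 5 nM, my 25 µL contains fifty times that.

I will order arms near 28 bases, keeping GC and CpG content low, and swap out CpG-dense targets where I can. Each tube gets 100 ng of DNA, because a tenth of that would leave very few targets covered, and each probe goes in at 25 pM. After denaturing, I will anneal for one hour at 54 °C and another at 50 °C.

Preheated fill mix then brings the tube to 25 µL, with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. I should not treat the enzyme and additive amounts as optimized, or shorten the overnight incubation for convenience.

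Support for these conditions is slim and other groups' experience varies, so I need my own check. I will cross 5, 50 and 500 nM with 50 and 53 °C using every probe, because the best concentration can move with temperature.

I have to sequence all six, as a concentrated library might be mostly empty rings. I will sort reads into inserts, empties with fewer than five bases between arms, and unrelated sequence, and look for arms from different probes. Of the conditions rich in inserts, the one covering the most targets wins. Then I will deduplicate by barcode and compare methylation with an independent assay.

I should warn the group now that perhaps half the sites will be usable. If they need them all, I will suggest multiplex amplicon sequencing.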